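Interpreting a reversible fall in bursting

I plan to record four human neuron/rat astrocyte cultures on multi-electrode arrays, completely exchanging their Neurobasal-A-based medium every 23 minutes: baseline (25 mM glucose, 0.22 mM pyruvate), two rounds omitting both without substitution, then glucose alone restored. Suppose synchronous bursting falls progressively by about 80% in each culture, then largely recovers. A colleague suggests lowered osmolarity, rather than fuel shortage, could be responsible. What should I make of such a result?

Let's first put a size on the osmotic change. Omitting glucose and pyruvate removes about 25 mOsm from a medium of roughly 250, so we have a drop of around 10%. Neurons can notice that, so our colleague's question is fair.

Now we check direction. Mild hypotonicity swells cells, narrows the extracellular space and generally increases excitability and synchrony. To explain our result, it would have to do the opposite, and strongly. Timing also counts against it: water equilibrates within seconds to minutes, and volume regulation then tends to ease the disturbance. A decline that deepens over 46 minutes better fits residual glucose washing out and astrocyte glycogen running down, leaving costly synaptic transmission short of fuel.

Could the complete exchanges themselves be wearing the cultures down? They can disturb firing, but bursting returns after yet another exchange, so cumulative handling damage cannot explain much of the fall.

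We should read this as reversible suppression of bursting by fuel withdrawal, with glucose alone sufficient to restore most activity. Replacing glucose with 25 mM mannitol would test the objection directly, and we would expect bursting still to fall. The result does not tell us whether neurons or astrocytes feel the shortage first.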